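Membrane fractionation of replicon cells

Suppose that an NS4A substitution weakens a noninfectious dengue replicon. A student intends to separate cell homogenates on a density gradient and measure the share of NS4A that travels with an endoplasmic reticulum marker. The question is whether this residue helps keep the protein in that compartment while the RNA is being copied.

Fractionate replicating cells carrying the mutant, wild type and preferably two unrelated mutants whose replication and protein levels are equally reduced at harvest. Wild type alone leaves weak replication as a possible explanation. Plasmids alone might also mislead, since certain hepatitis C NS5A mutants cluster from plasmids but not in replicons. Those localization findings vary among laboratories and may not extend to dengue, so establish the controls afresh and test any plasmid result in the replicon. Attribute a shift to the substitution only if the matched mutants keep the wild-type profile.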